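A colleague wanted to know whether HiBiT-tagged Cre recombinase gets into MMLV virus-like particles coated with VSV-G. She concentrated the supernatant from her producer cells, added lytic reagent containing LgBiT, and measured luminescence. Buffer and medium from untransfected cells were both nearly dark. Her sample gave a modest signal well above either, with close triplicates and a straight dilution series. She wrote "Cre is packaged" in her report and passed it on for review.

The conclusion is premature, because neither control contained particles. MMLV/VSV-G particles with no HiBiT at all can give light in the lytic assay, enough to explain a modest reading entirely. That light can also replicate closely and dilute linearly.

She should make about three independent preparations with untagged Cre alongside the tagged material, concentrate them identically, and measure p30 capsid in each by ELISA. All should be read neat, at 1:10 and at 1:100, on one plate with buffer and standards. After subtracting buffer, she should use readings in the linear range to calculate S = T − U × (Pt/Pu). Here T and U are the tagged and untagged signals, and Pt and Pu are their p30 inputs.

Only if S exceeds three standard deviations of the untagged preparations at that input should she convert it to an amount. Otherwise, her report should say that Cre was undetected above particle background. A weak positive needs a Cre immunoblot, and the word "packaged" also requires protease protection or fractionation, with untagged particles treated in parallel.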